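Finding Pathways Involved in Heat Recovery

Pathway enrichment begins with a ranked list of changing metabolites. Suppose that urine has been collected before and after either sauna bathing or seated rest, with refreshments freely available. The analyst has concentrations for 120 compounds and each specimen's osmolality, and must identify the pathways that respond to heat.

Customarily, every concentration is divided by osmolality before ranking, but this inflates dilution-independent values wherever people drank more. Noise and imputed constants can then make a pathway appear enriched.

Screen before ranking. Confirm that each compound remains quantifiable in every group's most dilute specimens. Then regress log raw concentration on log osmolality, overall and within time and treatment groups. Slopes near one justify division, whereas nearly constant concentrations do not. Treat nondetects as censored, and remove unreliable or dilution-independent compounds from both the normalized ranking and the enrichment background.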